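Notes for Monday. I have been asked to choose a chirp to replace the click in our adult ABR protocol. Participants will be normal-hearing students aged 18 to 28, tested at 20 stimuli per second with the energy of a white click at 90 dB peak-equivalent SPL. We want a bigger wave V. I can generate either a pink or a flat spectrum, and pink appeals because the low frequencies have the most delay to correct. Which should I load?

Pink would only make sense if the chirp just moved responses in time. At our level it also shrinks the basal ones, by up to a third against a matched click, presumably because intense lows excite the base ahead of its own high frequencies. Below 0.5 kHz I get about 40% extra with either spectrum, so flat wins, even for wave V. I will load a flat 0.25–8 kHz chirp compensating 4.54 × f^(−0.436) ms, with f in kHz, and record it beside a click of identical spectrum and energy.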